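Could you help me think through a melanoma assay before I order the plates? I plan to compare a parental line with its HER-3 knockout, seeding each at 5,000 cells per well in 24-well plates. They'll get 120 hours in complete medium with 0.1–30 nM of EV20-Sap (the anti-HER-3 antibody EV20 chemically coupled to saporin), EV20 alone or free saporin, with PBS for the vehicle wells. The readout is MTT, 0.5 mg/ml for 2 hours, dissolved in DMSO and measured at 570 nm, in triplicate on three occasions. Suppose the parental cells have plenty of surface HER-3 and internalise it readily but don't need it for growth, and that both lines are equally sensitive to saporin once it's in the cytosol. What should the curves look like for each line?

MTT measures the total reducing activity in a well, so it reflects both cell number and metabolism. Saporin lowers both by stopping protein synthesis, and five days is ample for that to show. Overgrown controls could hide part of the difference, but with a doubling time of roughly 24–36 hours, 5,000 cells become about 50,000–160,000. That approaches confluence only at the fast end, which might compress mild effects but wouldn't conceal substantial killing.

Coupling saporin could also obstruct some of EV20's binding sites. At a typical low loading, most antibody should still bind, and a few-fold loss of affinity would just move the curve to the right. With abundant, readily internalised receptor and a 300-fold dose range, erasing the response would probably take a loss of one or two orders of magnitude, which is unlikely.

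Finally, saporin can enter cells without HER-3, through fluid-phase uptake or other receptors. It lacks a cell-binding chain, however, and usually needs roughly hundreds of nanomolar or more to kill this way, so I'd expect at most a small dip at 30 nM. Your controls would expose anything larger: killing that didn't depend on HER-3 would look alike in both lines, while failed delivery would leave both curves flat.

Expect EV20-Sap to give a dose-dependent fall in the parental line, plausibly with a midpoint around the low nanomolar range or below, although the exact potency and floor need measuring. If it is already strongly active at 0.1 nM, extend the dilutions downward. The knockout should stay near 100% of its own PBS control, perhaps slipping at the top dose. EV20 alone should be flat in both lines because growth doesn't need HER-3, and free saporin should be nearly flat and similar in both. You can order the plates as planned.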